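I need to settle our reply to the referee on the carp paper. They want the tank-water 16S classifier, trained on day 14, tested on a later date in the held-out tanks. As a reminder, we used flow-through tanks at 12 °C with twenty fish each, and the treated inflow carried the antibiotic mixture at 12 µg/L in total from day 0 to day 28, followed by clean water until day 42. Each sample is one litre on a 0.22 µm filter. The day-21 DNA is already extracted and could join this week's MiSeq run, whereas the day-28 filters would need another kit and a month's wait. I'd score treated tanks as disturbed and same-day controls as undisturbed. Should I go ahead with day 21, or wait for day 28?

The referee wants to know whether the classifier still works on a later date in tanks it has never seen. Day 21 qualifies, provided that the labels remain valid and that nothing irrelevant supplies the right answers.

The main threat to the labels would be loss of exposure. However, the inflow carried antibiotics continuously until day 28, so the treated tanks were still being dosed on day 21. Recovery in clean water would complicate a day-42 test, but does not arise here. The community might have adapted or drifted since day 14, but whether the signature survives such change is precisely what is being tested.

A 16S profile reflects the relative abundance of DNA caught on the filter, including DNA from dead cells. Leftover material from day 14 could in principle imitate a persistent response, but a week of flow-through should have flushed out most of what was then suspended, even with slow decay at 12 °C. Stable quirks of individual tanks cannot simply be recognised from training, since these tanks were held out, and same-day controls prevent tank maturation from standing in for treatment. Organisms shed from biofilms or arriving with the inflow may contribute to the signal, but they would do so on day 28 as well, so waiting would not resolve their origin.

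A new sequencing run could shift the profiles, yet it would not create a treatment difference when both groups are processed together. Day 28 would also need a new run and would add another extraction kit. Its real advantage is a fourteen-day gap instead of seven, which makes a somewhat harder test, but the request as described sets no minimum interval, and both dates fall in the same exposure phase.

Go ahead with day 21 on this week's run, scoring treated tanks as disturbed and same-day controls as undisturbed, and describe it in the reply as validation in held-out tanks one week later under continuing exposure. Fix the day-14 model and its threshold before the new reads arrive. Confidence is high that this answers the request, although how well the classifier performs remains to be seen.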